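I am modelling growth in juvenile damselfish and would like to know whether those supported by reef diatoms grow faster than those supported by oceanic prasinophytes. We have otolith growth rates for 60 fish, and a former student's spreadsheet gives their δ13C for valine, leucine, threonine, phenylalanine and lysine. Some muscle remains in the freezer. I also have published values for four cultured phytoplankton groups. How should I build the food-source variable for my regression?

Start by trying to recover isoleucine. With only your five amino acids, cultured diatoms and prasinophytes can overlap, even though they separate with six. Your predictor could then be close to a coin toss, making a real growth difference look like no effect.

1. Ask whether isoleucine was recorded in the original runs and whether its peak was clean enough to use.

2. Find out what its absence costs. The overlap rests on one culture library, with no established error rate. For each culture, calculate centred value = δ13C − that sample's panel mean, once over all six and once over your five. Drop one centred column from each version, since the values sum to zero, and fit a linear discriminant analysis to each.

3. Compare the leave-one-out confusion matrices, concentrating on diatoms and prasinophytes. Overall accuracy can be propped up by the other groups. First-axis loadings can also mislead, because isoleucine can do its work on the second axis.

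4. If the pair merges and the old runs cannot help, reanalyse the frozen muscle for all six. Should the laboratory struggle with lysine, you can probably manage without it, but insist on isoleucine.

5. Centre fish and cultures over the identical final panel, confirm that the pair separates, and classify the fish. Flag any far from every cluster, since an absent source such as cyanobacteria will still be forced into a known class.

6. Enter the assignments in your growth regression, describing them as resemblance to a source. Their probabilities are not diet fractions.

7. If the pair stays merged, abandon that predictor, because a pooled class cannot test your hypothesis. You can explore growth against centred phenylalanine, threonine and lysine, provided you do not attribute the result to either alga.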